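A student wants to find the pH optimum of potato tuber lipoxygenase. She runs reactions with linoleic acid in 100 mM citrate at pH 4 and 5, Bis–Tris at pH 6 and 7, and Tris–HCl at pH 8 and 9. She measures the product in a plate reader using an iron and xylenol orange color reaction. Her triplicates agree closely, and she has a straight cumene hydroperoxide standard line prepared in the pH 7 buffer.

She should build six standard curves, one for each combination of buffer and pH, before naming an optimum.

**1. Why are her straight line and close triplicates insufficient?**

They show precision, but every replicate shares the same calibration error. The sample's buffer and pH affect color yield even when the reagent makes all the wells strongly acidic. In Tris–HCl, for example, equal amounts of hydroperoxide can look about twice as concentrated at pH 10 as at pH 8. Her single line is likely to favor the higher pH within each buffer and could put the peak in the wrong place.

**2. What should she do at the bench?**

She should keep avoiding phosphate, which binds iron, and make fresh reagent containing 2.0 mM ferrous sulfate, 0.29 mM xylenol orange and 440 mM perchloric acid in 9:1 methanol/water. Expect linearity up to roughly 100 µM cumene hydroperoxide. Using 110 mM acid makes it several times more sensitive, but lowers that limit to around 20–35 µM and still requires separate curves.

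Next she prepares standards and a blank in all six solutions, using the same batches and concentration as her reactions. She mixes 30 µL of each standard, timed sample or no-enzyme control with 150 µL of reagent, waits 15 minutes at room temperature and reads at 570 nm. After fitting each linear region separately, she calculates:

Concentration = (sample absorbance − control absorbance) / matching slope.

Only then does she calculate and compare rates. For absolute amounts, she measures cumene and linoleic hydroperoxide standards together and multiplies her values by (cumene slope / product slope).

**3. How can she check the result?**

A known hydroperoxide concentration should read correctly in all six solutions. Linoleic hydroperoxide is the best choice, because evidence for the buffer effect is limited and rests on cumene hydroperoxide. Where the buffer is transparent in the ultraviolet, she can also measure at 234 nm, using ε = 25,000 M⁻¹ cm⁻¹, although agreement between the methods is established only at pH 6.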